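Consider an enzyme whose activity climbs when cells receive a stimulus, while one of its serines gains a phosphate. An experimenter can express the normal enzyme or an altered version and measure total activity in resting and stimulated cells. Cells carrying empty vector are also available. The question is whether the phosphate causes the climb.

Each resting measurement adds the construct's activity to the endogenous background, V. Wild type therefore gives W = V + E, where E is its own contribution. An equally expressed mutant retaining a fraction f gives M = V + fE. Eliminating E yields f = (M − V)/(W − V).

If stimulation multiplies the mutant's activity by r, its contribution rises by fE(r − 1). This vanishes when r is one, meaning regulation is lost, but also when f is zero, meaning the enzyme is dead. A flat response is therefore ambiguous until f is known.

Side-chain similarity cannot supply f. At Ser-505 of phospholipase D1, alanine reportedly destroys basal activity, whereas the bulkier glutamine blocks phosphorylation and spares it, making S505Q the informative mutant. That precedent is narrow, so at an untested site, make both and select the one with f near one before viewing stimulated data.

If neither qualifies, these mutants cannot isolate phosphorylation's role. The argument also assumes that resting activity does not require the phosphate, since otherwise any non-phosphorylatable replacement would lower f.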